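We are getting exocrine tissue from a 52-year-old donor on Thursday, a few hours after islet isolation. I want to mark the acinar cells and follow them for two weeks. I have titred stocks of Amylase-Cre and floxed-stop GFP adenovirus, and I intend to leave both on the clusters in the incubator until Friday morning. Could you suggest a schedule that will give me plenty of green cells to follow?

Put Thursday's incubation in the refrigerator. At 37°C, acinar cells quickly turn duct-like, so the amylase promoter fades while your viruses are still being delivered. Cold preserves their identity yet permits transduction, probably letting them make Cre as soon as they warm up.

On Thursday, wash the clusters twice in PBS, allowing five minutes for settling, and suspend them in cold, serum-free Advanced RPMI with antibiotics. Add each virus at 100 infectious units per cell and leave them at 4°C all night. Do not shorten this, because a few cold hours can be worse than a few warm ones.

On Friday, wash out the virus and move the cells to 37°C in medium with 5% fetal bovine serum. Feed them every other day.

On Wednesday, count GFP-positive cells per nucleus, expecting up to roughly three in ten. The supporting evidence is limited, so transduce a portion warm overnight for comparison. Keep a reporter-only well to reveal leakiness, and check acinar specificity early, since amylase still declines after rewarming.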